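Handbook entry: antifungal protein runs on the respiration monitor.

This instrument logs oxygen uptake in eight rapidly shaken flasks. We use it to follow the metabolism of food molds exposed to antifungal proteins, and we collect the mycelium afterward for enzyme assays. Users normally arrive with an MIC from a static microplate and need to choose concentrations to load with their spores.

1. Titrate on the monitor first, under final conditions, because plate potency may not transfer. With strong shaking, roughly MIC/60 can prevent growth and MIC/130 can leave about 5%, despite richer medium and heavier seeding.
2. Load one untreated flask and seven twofold doses from MIC/16 to about MIC/1,000. Search widely because those estimates come from just one protein and mold.
3. Weigh the harvests and choose reproducible partial growth, since the assays need material. If nothing grows, dilute further.
4. For acute effects, briefly dose pregrown mycelium instead, because its biomass is already there.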